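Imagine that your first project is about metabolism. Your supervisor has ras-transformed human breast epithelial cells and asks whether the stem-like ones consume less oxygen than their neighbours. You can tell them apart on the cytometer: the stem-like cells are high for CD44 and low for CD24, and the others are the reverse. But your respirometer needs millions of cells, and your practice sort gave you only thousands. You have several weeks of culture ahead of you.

Which bottle do you reach for? Most of you will say mammosphere medium, because floating cultures in it become rich in stem-like cells. But ask why they do. Mostly, the other cells die. Now use that serum-free medium in a flask where cells can stick. Your non-stem fraction still dies, and within two weeks your stem-like fraction is making epithelial, CD44-low/CD24-high daughters. Whose oxygen consumption would you be measuring?

What can keep both identities for about a month is attached growth in supplemented medium with serum. Here is how you do it.

First, sort until both fractions exceed 99.5% purity.

Second, and this matters most, let both attach in equal parts DMEM and F12 with 10% foetal calf serum. Each millilitre should contain 10 nanograms of EGF, 10 micrograms of insulin and half a microgram of hydrocortisone. You can include penicillin/streptomycin and, for resistant lines only, one microgram of puromycin per millilitre.

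Third, count how fast each fraction grows, and seed and split accordingly. Nobody has established the best schedule.

Fourth, look at CD44 and CD24 each week and on measurement day, using the parental line to place your gates. Your stem-like cells should keep their mesenchymal shape, express vimentin and lack cytokeratin 14. If you see epithelial islands or climbing CD24, question the medium before you sort again.

Fifth, take some spare cells and seed 5,000 per well in an ultralow-attachment 96-well plate. Seven days later, break them apart and reseed. The stem-like cells should make spheres again, while the others should manage only tiny clusters.

Please don't conclude that serum is the proven cause, because several ingredients differ. The evidence is slim, and experience elsewhere is mixed. Try both of your fractions in each medium you are considering for 14 days, and compare survival, staining and shape.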